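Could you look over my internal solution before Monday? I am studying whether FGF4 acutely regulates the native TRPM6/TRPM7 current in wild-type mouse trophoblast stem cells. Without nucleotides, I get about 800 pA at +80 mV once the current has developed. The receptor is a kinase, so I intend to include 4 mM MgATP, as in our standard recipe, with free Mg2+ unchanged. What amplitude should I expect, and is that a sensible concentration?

Expect about 320 pA with that recipe. I would start at 1.5 mM instead, which should leave about 640 pA.

Both figures come from the native inhibition curve, I = 800 pA / (1 + ([MgATP]/3.2 mM)^1.8). It is tempting to expect the full current because overexpressed heteromers are described as insensitive to MgATP. In your cells, however, TRPM6 gives only twofold protection, with an IC50 near 3.2 mM against 1.5 mM in its absence. At 5 mM you would lose roughly 70%.

Here is the plan:

1. Prepare nucleotide-free and 1.5 mM solutions with equal calculated free Mg2+. This controls a separate inhibitor, although MgATP will still act.
2. Alternate the solutions between cells, and measure at +80 mV around 400 seconds after break-in.
3. Look for an amplitude ratio near 0.8. If yours is clearly different, titrate MgATP and fit your own curve.
4. Verify a known FGF4 response under the same dialysis conditions, since the curve cannot tell you how much ATP the pathway needs.
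5. Size the experiment from the amplitude and scatter in the solution you adopt.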